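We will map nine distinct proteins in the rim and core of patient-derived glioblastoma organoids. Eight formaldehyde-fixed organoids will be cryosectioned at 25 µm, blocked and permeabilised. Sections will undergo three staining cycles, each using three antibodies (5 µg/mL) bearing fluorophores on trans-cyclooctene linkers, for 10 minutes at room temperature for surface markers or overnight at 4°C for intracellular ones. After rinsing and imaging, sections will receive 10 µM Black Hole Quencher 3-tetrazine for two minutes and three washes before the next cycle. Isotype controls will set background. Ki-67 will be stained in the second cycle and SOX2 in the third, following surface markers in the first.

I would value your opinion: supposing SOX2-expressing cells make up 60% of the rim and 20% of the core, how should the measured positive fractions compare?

SOX2 is stained last, after two quencher treatments, and its antibody carries the same trans-cyclooctene linker that the quencher attacks. Leftover tetrazine could therefore dim it, and antibodies from earlier cycles will still be in the tissue.

For the quencher to matter, enough would have to survive washing to react with much of the new label. The antibody is at about 33 nM, with a few linkers per molecule. If each wash dilutes the 10 µM quencher roughly thirtyfold, less than 1 nM remains free. Some may cling to the tissue, but a 25 µm section holds very little compared with the staining solution above it, and the overnight incubation supplies antibody in excess. Quencher already clicked onto earlier antibodies has spent its tetrazine and acts only over several nanometres, so it will not darken a nucleus generally.

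Blocking by earlier antibodies would require overlapping or closely adjacent epitopes. The first-cycle targets are on the cell surface, and Ki-67, although nuclear, is a separate protein whose antibodies will not cover the SOX2 distributed through the nucleus. Rim and core are also equally exposed in a section, and modest dimming would leave clearly positive nuclei above the isotype threshold.

I would expect measured fractions close to 60% in the rim and 20% in the core, preserving the roughly threefold difference, with some variation among the eight organoids. The staining order is sound as planned.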